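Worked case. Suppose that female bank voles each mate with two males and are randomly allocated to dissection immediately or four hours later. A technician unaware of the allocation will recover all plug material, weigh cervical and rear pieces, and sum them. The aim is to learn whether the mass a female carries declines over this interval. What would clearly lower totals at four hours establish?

Biased recovery is a natural concern, but the technician does not know the groups.

The measurement involves fragments of a deposit with two makers. Such deposits can unite and divide along a different line, which misleads anyone who equates one fragment with one maker. In bank voles, some second-male material can lie in the cervical piece, so assignment by position inflates the first male's remainder and reduces the second male's plug equally.

Here, however, only the sum enters the comparison. A milligram counts the same in either piece, whoever produced it. Mixing may well occur, but it cannot change that arithmetic. Weigh and add the pieces as planned, and compare totals between groups. Clearly lower values would show that females carry less plug mass after four hours.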